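When does quality control throw away good data? Electrical recordings of proton channels are usually accepted only if currents are large and reverse near a predicted voltage. In certain small immune cells from tumors, currents are faint and leak shifts that voltage, so many valid recordings would probably fail. Standards modeled on conspicuous positives penalize inconspicuous ones.

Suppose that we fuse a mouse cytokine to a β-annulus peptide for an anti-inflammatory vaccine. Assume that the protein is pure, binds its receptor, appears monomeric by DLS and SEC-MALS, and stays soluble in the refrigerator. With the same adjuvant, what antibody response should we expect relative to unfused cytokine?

Predicting no improvement would judge this candidate by its resemblance to familiar successes.

- The real channel corresponds to an effective immunogen.
- The large current corresponds to a particle peak.
- The rejected recording corresponds to a useful fusion shelved without injection.

Sizing leaves the response open. Such a fusion can look monomeric by both methods yet be substantially more immunogenic, possibly because weak oligomers form in tissue. The evidence is too narrow to promise that for this cytokine, but the construct should stay. Look for slightly slower receptor dissociation and for lymph node retention over at least 72 hours, treating both as clues. Then immunize against a control with identical antigen boundaries and dose, and compare titers and neutralization.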